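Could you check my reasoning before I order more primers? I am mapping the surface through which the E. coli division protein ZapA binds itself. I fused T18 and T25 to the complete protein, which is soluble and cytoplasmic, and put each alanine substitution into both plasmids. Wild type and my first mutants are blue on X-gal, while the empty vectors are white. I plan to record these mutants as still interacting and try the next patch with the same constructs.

Go ahead with your full-length constructs. Blue mutants deserve particular suspicion when a periplasmic domain is tested on its membrane anchor, because crowding in the membrane or bridging by native partners may sustain the signal despite a weakened interface. The remedy there is to express the domain without its anchor in the cytoplasm. ZapA is already soluble and cytoplasmic, so it has no anchor to remove. Record your mutants as retaining detectable self-interaction, remembering that plate color does not measure affinity, and spot the next set beside wild type and empty vectors.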